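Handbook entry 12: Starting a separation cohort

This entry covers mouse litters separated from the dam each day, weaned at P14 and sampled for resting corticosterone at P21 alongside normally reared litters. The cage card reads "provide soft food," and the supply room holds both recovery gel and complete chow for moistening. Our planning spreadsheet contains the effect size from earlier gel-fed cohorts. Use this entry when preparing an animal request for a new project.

"Soft food" covers two diets that can decide whether corticosterone rises at all.

1. Read the composition sheet. Low-protein, vitamin-free gel alone tends to lower weight and raise corticosterone, whereas moistened chow leaves both near normal.
2. Specify one diet on the card. Report incomplete gel as combined separation and nutritional stress, because malnutrition may contribute, and set humane growth endpoints.
3. Never scale down the spreadsheet's effect for chow, because the rise may vanish.
4. Pilot your diet against controls with several litters each, because the evidence is limited. If the difference is negligible, reconsider the diet or outcome.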